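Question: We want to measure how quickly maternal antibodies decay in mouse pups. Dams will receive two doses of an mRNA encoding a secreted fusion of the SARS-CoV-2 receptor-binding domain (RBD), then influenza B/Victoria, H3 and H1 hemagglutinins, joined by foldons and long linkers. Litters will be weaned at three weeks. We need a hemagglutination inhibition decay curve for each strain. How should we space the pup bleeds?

Best answer: Your sampling window depends on starting titers, and those come from antigens occupying different places in one protein. Being encoded in equal numbers does not make fused domains equally effective. One that normally begins a chain may suffer when placed internally, probably because it needs that end free to assemble.

B hemagglutinin shows this positional sensitivity in mice, although the explanation is untested and only one strain supports it. With the RBD ahead of it, B titers fall, and H3 can fall too, regardless of the flanking foldons and long linkers. Your pups could therefore start close to the detection limit. You would lose the points needed for a slope, or mistake early disappearance for faster decay. There is no general fold loss with which to correct the schedule.

Change the construct before fixing dates. Put B hemagglutinin straight after the signal peptide, then H3 and H1, and move the RBD to the C-terminus. Keep the foldon junctions. Confirm full-length secretion, and check post-boost titers against all three strains before breeding, alongside a few females given the fusion without RBD.

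Then use a pilot litter's titers at weaning to count how many twofold dilutions each strain has above the assay floor. Weekly bleeds are a reasonable starting plan, adjusted so that the weakest response from the B-first construct still gives at least three measurable points.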